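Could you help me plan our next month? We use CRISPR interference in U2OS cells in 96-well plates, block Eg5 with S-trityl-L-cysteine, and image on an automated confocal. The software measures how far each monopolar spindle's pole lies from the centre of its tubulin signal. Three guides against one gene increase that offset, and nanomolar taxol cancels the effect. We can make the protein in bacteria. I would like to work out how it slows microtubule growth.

Spend the month finding out whether it slows growth at all. Your offset is a measure of monoaster asymmetry, which can also appear, and respond to taxol, when an assembly-promoting protein is lost. Automation improves precision and extra guides support specificity, but neither supplies direction.

Begin with recovery from cold. Give knockdown and control plates an hour on ice, fix one set immediately, and fix the rest at intervals after adding warm medium. Have the confocal measure prometaphase spindle volumes. A lag after knockdown, allowing for starting remnants, points towards a promoter.

Meanwhile, add 1 µM protein to tubulin with 1 mM GTP at 37 °C and record turbidity at 340 nm. Use one tubulin concentration too low for buffer and BSA controls to assemble, around 2.5–5 µM, and another high enough to reveal inhibition. Inspect the products, because aggregates also scatter light. Test cold stability by pelleting too.

Trust agreement between cells and purified protein, and track mitotic EB3 before mentioning speed. Reports from other groups are mixed, so check this way whether my concern applies to your platform.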